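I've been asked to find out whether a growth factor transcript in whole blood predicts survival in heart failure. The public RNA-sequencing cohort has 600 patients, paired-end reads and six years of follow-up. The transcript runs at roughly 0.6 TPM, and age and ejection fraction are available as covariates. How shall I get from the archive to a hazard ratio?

Whichever way I turn so little signal into numbers, my model will treat those numbers as exact. Variation between reasonable methods will never reach the interval. It reminds me of cyclic peptide simulations, where runs can unanimously favour a wrong conformation because their common protocol cannot get over a barrier.

My protocol is the annotation and read-counting software. In TCGA tumours, two accepted quantifications of a low-abundance gene can correlate at merely 0.4 or thereabouts, with different implications for survival. I don't know that blood behaves likewise, but I could report a link, or miss one, because of the file I happened to choose.

I'll therefore get two quantifications, checking that they aren't one table redistributed, and write down which is primary before loading outcomes. For patients in both, I'll compute Spearman and Pearson correlations and see who switches sides of the median. Then I'll standardise each and fit the same continuous Cox model. My report will show the agreement and both per-standard-deviation estimates with intervals, flagging any conclusion that depends on processing.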